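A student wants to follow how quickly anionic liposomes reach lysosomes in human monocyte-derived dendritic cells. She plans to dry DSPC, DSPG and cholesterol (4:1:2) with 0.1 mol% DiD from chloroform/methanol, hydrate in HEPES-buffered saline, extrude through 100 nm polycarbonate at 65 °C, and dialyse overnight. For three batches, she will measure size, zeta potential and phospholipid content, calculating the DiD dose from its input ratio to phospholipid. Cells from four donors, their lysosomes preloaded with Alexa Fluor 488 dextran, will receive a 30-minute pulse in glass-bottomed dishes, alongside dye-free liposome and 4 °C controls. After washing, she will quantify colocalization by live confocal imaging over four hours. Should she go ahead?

Whether DiD faithfully follows these liposomes is the first consideration. Its two long alkyl chains anchor it firmly in a DSPC-rich bilayer, and at 0.1 mol% substantial aggregation or self-quenching is unlikely. Dialysis would remove dye aggregates poorly, but mixing the dye with the lipids before drying gives little reason to expect many. Extrusion at 65 °C is above the roughly 55 °C transitions of both phospholipids, and cholesterol should help keep the vesicles stable during the pulse.

Calculating DiD from its input ratio assumes that dye and phospholipid are recovered together. Some preferential loss on the extrusion membrane is possible, which would matter for comparing absolute uptake between formulations. Here there is one formulation, its phospholipid content is measured, and the outcome is colocalization over time. A modest error in dye content would change brightness without appreciably changing arrival time.

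The imaging is also suitable. Alexa Fluor 488 stays fluorescent at lysosomal pH and is spectrally well separated from DiD. Dextran preloading, with its usual chase, marks lysosomes and some late endosomes, while live imaging avoids dye redistribution during fixation and permeabilization. Dye-free liposomes reveal autofluorescence, and the 4 °C control shows surface binding. DiD may persist after a vesicle breaks down, but the question concerns arrival rather than whether vesicles remain intact.

Finally, the 30-minute pulse spreads out entry times, so some liposomes may reach lysosomes before the first image. This limits resolution of the earliest events, but four hours of imaging should still capture accumulation that takes roughly tens of minutes to hours.

None of these risks seems large enough to justify a change, and it is fairly safe to expect a meaningful time course of delivery to dextran-labelled lysosomal compartments. She should go ahead as planned.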